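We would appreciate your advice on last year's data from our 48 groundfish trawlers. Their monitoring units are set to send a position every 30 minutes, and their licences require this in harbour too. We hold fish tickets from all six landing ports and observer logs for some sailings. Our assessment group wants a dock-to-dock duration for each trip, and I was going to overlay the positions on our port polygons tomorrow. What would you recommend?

Don't rely on the overlay alone. Licence conditions notwithstanding, perhaps an eighth of trips may lack a harbour position at one end, leaving them merged or mistimed even if you flag the gaps.

For each silence near port, subtract the steaming time in and back out, (d1 + d2)/v, from its length. Here d1 and d2 are the bracketing distances and v is transit speed. Split where an approaching boat reappears departing with time left to stop. Tune each port's thresholds on observer logs and confirm with tickets. Finally, extend both trips to the dock by their travel times.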